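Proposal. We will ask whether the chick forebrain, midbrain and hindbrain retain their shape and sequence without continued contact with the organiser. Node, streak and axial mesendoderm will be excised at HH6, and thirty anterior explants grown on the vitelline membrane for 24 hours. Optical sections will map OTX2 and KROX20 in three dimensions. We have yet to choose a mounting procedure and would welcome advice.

Review. One might fear that the explants will be too young to express KROX20, but those cut at HH6 can be expected to express it.

The mounting matters more, because you will measure form in a tissue whose continuity you have broken. Once disconnected, neighbouring regions bend independently and can displace one another, creating abnormalities that resemble failed signalling.

In your explants, the left and right neural plate will be separated by a slot. If it stays open under loose confinement, they will advance, collide and protrude back through it. Your reconstructions would often show inverted brains, with fragmented OTX2 behind KROX20, and readers would blame the missing organiser.

Please specify both closure and tight confinement, which together allow midline healing and preserve orientation. On a membrane cleared of yolk and saline, bring the cut edges into contact. Enclose the whole explant in a close ring of small burns, made at about 250°C, then confirm contact and record the axis. Support for this method comes from examples rather than measured rates, so include a pilot to settle the burn distance, and tightly confined intact embryos, which should pattern normally.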